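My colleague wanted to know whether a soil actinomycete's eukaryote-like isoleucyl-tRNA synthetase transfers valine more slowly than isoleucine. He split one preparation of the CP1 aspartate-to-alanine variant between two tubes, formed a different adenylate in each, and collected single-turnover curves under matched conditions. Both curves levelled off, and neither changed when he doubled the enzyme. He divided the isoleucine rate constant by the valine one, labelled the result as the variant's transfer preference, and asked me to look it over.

Most people would start by dividing one fitted constant by the other, and here that is correct.

Such a ratio misleads when isoleucine is measured with the wild type and valine with the editing-deficient protein. Although the substituted aspartate lies far from the synthetic site, its loss can slow transfer severalfold, and that slowing would be wrongly credited to valine. His two tubes came from one preparation, so both carry the substitution and only the amino acid differs.

The ordinary analysis therefore stands. Each curve is fitted to y = y₀ + A(1 − exp(−kt)), and the preference is k(Ile)/k(Val), with its uncertainty taken from replicates. A value indistinguishable from one means that no discrimination is detectable at this step, while a larger value means that valine is transferred more slowly. His plateaus constrain the amplitudes, and his doubled-enzyme runs exclude rate-limiting binding.

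I told him to report the ratio as labelled. It needs neither a correction factor nor an additional wild-type run.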